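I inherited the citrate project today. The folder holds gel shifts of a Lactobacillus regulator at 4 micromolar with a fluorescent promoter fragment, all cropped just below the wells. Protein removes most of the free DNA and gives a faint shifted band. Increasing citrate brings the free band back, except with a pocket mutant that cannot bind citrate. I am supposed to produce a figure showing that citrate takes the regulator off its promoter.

I need to know where that DNA comes from. Citrate might just prevent protein and DNA from precipitating together. That would also require binding, so the mutant cannot decide it. I'll rerun with the wells imaged and divide free, shifted, well and smear signals by the DNA-only total, counting the remainder as missing. If the complex holds steady while well or missing signal shrinks, I'll suspect solubilization. Then I'll spin out precipitate and measure Kd in solution. I'll claim release only if citrate raises Kd clearly beyond replicate error and a nonbinding analogue's effect.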